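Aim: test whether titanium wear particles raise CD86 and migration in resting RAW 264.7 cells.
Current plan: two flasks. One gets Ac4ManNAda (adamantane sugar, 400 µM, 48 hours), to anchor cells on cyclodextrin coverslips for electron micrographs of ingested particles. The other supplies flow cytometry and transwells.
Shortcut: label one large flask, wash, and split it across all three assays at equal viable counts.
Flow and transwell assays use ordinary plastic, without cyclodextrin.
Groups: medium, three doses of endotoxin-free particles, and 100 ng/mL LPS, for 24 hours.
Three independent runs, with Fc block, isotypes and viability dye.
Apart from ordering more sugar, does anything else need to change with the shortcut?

On cyclodextrin coverslips the adamantane is an anchor, and on ordinary plastic it has no such partner, so specific tethering shouldn't hold cells back in the transwells. Equal viable counts also take care of any simple loss of cells during labeling.

The sugar has done more than supply an anchor by then, though. The cells have spent two days in 400 µM of a hydrophobic, peracetylated analog, along with whatever solvent carries it. Such compounds release acetate inside cells, can react with protein thiols, and compete with natural sialic acid precursors. To the extent that labeling works, it also puts a bulky group on surface sialic acids, which help regulate adhesion and inhibitory receptor signaling in macrophages. Washing removes free sugar but leaves those changes in place. So there is a real risk that labeled cells start with altered CD86 and motility, which are exactly your two readouts, and your question is specifically about resting cells.

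Would the controls tell you? Every group would be labeled, including the medium control, so a shifted baseline would look like the normal one. Nor would it necessarily cancel out, because partly activated cells could have less room to respond, while primed cells could respond to particles that resting cells ignore. LPS is strong enough that it might work in either case. Fc block and isotypes address staining artifacts, the viability dye passes living but activated cells, and three runs would repeat the same bias. Using endotoxin-free particles removes one unwanted stimulus but has no bearing on this one.

I can't say the sugar will activate your cells, but showing that it doesn't would take labeled and unlabeled cells compared across the particle doses in both assays. That is much more work than the flask you would save. The micrographs are less vulnerable, since they only need to show ingested particles.

Skip the larger sugar order and keep the two flasks, with labeled cells for microscopy and unlabeled cells for flow and migration.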